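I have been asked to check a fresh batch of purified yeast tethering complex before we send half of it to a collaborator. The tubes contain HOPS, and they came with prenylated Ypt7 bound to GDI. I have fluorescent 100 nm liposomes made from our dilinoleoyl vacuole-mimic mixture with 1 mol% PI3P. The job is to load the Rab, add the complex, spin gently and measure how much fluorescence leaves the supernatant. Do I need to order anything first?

I should go ahead with the liposomes I have. The customary 1 mol% PI3P would worry me with yeast CORVET and Vps21, which need about 10 mol%, added at the expense of PC in the full dilinoleoyl background, to tether efficiently. But these tubes hold HOPS, which tethers Ypt7-loaded liposomes of varied composition, so there is no reason to buy extra PI3P. I will run buffer-only and Rab-free controls and calculate the tethered fraction as 1 − (supernatant fluorescence after spinning / fluorescence before).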